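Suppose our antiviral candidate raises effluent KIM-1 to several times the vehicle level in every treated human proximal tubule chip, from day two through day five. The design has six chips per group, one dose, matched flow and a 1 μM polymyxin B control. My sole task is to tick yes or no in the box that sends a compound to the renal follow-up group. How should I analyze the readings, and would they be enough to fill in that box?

Effluent KIM-1 can reveal tubule injury, but it can also stay flat while a compound kills cells. That matters when someone wants to clear a compound on a negative result, since a working polymyxin B control does not show that the marker responds to other compounds. Such a claim needs dead-cell counts, total nuclei and confirmed exposure.

In the case you describe, the antiviral itself raises KIM-1 clearly, and you are only deciding whether to refer it. A false negative cannot affect that decision. Finding dead cells would lead to referral, and finding none would still leave a marker rise that deserves follow-up. The usual analysis is enough.

1. Check the ELISA standards, blanks and duplicate wells against your normal acceptance limits. Dilute and repeat any sample above the top standard.

2. Confirm that collection intervals and volumes are comparable across groups. With matched flow, you can compare concentrations directly.

3. Average the duplicate wells to get one value per chip per day. You have six replicates per group, however many wells or days you measure.

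4. Divide each value by the vehicle mean for the same day, and plot the individual chips over time. Show polymyxin B alongside them as the routine run control.

5. Summarize each chip over the full collection period, for example by its mean concentration. Compare the antiviral with vehicle on those summaries, and give the fold change with a confidence interval.

6. Record the dose, duration and size of the rise on the referral. Describe it as an injury-marker increase in chips, which does not by itself measure cell death or establish harm in patients.

You do not need staining or LC–MS/MS to complete this task. With a sustained, severalfold rise in every treated chip, tick yes and send the antiviral for follow-up.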